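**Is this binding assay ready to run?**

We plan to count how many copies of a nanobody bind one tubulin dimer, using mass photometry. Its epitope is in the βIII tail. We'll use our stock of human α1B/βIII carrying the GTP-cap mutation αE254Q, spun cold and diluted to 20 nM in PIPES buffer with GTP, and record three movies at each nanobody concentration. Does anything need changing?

**Best answer**

You are letting a slightly altered protein represent the normal one, so ask whether anything could magnify the alteration. Assembly might, because a polymer repeats the same small flaw at every contact. That is probably why pure αE254Q microtubules grow too fast, curve and show only half the expansion of the best cap mimic. People modelling the cap therefore use about 20% Q with 80% αE254N, tuned to wild-type speed and validated on other properties.

All of that requires a lattice, however. At 20 nM you are far below the concentrations at which tubulin nucleates, so you will be counting free dimers. There are no repeated contacts, and your epitope is on the unmutated subunit.

Use the pure Q stock as planned. Calibrate with your usual mass standards, record tubulin alone, and divide the mass gained at saturation by the mass of one nanobody.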